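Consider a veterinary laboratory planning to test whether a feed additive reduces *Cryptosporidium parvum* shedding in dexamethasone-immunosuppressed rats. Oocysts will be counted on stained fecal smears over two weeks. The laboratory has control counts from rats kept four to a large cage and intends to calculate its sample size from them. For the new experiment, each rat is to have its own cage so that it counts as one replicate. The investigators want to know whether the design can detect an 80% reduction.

A quick power calculation would assume that rats living alone shed as the grouped controls did, and could promise sensitivity that the experiment lacks. Dexamethasone-immunosuppressed mice given this parasite shed less often when housed singly, with counts several-fold to tens of times lower. The cause is unknown. The effect is established in mice, so in rats it is a risk to plan for: controls might shed too little for the additive to show any benefit.

The sensible default is to retain equal-sized groups and proceed as follows.

1. Keep four rats per cage throughout, so that the existing control figures apply.
2. Use those figures to calculate n, the number of independent animals per arm needed to detect an 80% reduction, and to estimate ρ, the within-cage correlation.
3. Multiply n by 1 + (m − 1)ρ, where m is the number per cage. If n were 8 and ρ were 0.25, the answer would be 14 rats, rounded up to four cages per arm.
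4. Allocate whole cages at random to additive or plain feed.
5. Obtain pellets directly from each rat on several days, and average its counts.
6. Analyze cage means, or fit a model with a random effect for cage.

A laboratory that wants individual cages in future can check the risk during this run. It should add six to eight singly housed infected controls alongside at least three control cages of four. All animals should be randomized from one shipment and dosed from one oocyst batch, with smears counted blind through peak shedding. If the lone rats reliably shed enough to reveal the target reduction, later experiments can house every arm singly. A borderline outcome calls for keeping groups and repeating the check.

Nothing in the present question requires excluding transmission between animals, and extra rats cost less than a trial with failed controls. The laboratory should run this experiment in groups and power it by cage.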